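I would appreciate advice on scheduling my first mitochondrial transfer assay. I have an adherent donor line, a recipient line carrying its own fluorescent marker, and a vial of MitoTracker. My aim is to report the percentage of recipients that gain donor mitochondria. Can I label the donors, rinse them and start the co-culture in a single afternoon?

Spread the work over two days, because freshly labeled donors leak dye that can make recipients positive without any organelle changing hands. On day one, stain, rinse with PBS and give five medium washes. Then comes the essential step: keep the donors attached in dye-free medium at least overnight, ideally for 24 hours. On day two, remove the medium, detach them, wash twice and mix. This timing has limited support, so always include recipients separated from stained donors by a 0.4 µm insert. They should look like recipients kept with unstained donors.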